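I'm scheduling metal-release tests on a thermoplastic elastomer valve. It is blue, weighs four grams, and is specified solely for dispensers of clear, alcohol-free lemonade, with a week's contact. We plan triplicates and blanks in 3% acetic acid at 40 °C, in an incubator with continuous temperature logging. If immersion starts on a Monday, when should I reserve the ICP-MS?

Unnoticed temperature drift over the weekend needn't concern me, since the log would show it.

The timetable does rely on one liquid representing everything the valve will touch. Such shortcuts fail when service includes chemically different liquids that extract more. With elastomers, 50% ethanol can pull out far more lead or nickel than acid does, so dairy or alcoholic use would mean running both and taking each element's higher value.

This valve, though, is restricted to an acidic, aqueous drink, which is exactly what acetic acid represents. Acid alone will do. A week's contact calls for the ten-day test, so I'll immerse at 2 mL per cm² on Monday, recover the liquid on Thursday of the following week, and reserve the instrument for that Friday.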